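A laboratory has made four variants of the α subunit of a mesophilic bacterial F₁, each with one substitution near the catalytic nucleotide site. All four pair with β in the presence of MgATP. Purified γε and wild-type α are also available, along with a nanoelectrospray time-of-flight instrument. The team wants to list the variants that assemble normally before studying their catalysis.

Look for the three-pair complex separately for every variant and ligand, beside wild type with ATP. The reason follows from how the peaks arise.

Subunits join γε as αβ pairs, so the possible masses are M(n) = M(γε) + n[M(α) + M(β)]. With a 50 kDa γε and a 110 kDa pair, tags included, these are 160, 270 and 380 kDa. Electrospray spreads each over a charge series near M/z, which you deconvolute.

A peak at one rung shows that the steps up to it succeeded, but says nothing about the next. The third pair must close the ring, and this appears sensitive to small nucleotide-site changes, such as losing α's catalytic arginine or substituting AMP-PNP for ATP. Scoring dimers would therefore pass variants that stop at n = 2.

A complex must also survive measurement. Spray gently from ammonium acetate containing nucleotide and magnesium, and count n = 3 as missing only when the control shows it at identical settings. Fragile rings could also vanish. The evidence is narrow and laboratories disagree, so check each absence by size-exclusion chromatography.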